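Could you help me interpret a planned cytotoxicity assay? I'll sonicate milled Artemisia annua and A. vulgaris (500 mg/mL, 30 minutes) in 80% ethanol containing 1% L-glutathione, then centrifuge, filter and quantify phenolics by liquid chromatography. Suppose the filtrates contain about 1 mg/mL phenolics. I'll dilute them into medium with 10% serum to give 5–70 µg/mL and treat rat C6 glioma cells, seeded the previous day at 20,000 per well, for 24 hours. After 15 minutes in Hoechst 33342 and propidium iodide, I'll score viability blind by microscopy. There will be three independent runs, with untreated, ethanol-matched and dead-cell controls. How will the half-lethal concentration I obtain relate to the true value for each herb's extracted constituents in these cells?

Your half-lethal concentration will probably be higher than the true value, making the constituents look less toxic than they are, because the glutathione goes into the wells with them.

An extraction additive often dilutes to nothing, but this one does not. A 1% solution is about 33 mM, and reaching 5–70 µg/mL phenolics means adding filtrate at 0.5–7% of the culture volume. If the glutathione stays dissolved through extraction, the cells receive roughly 0.16–2.3 mM, about ten times the mass of phenolics at every dose. Ordinary medium contains micromolar amounts at most.

Glutathione need not enter cells to protect them at those levels. It can consume peroxide and trap quinones formed as phenolics oxidise in medium, and it reacts with the electrophilic sesquiterpene lactones found in Artemisia. These are all plausible routes by which your extracts would kill. Since the herbs differ in composition, they may be protected unequally, so even their ranking could change. The size of the shift cannot be calculated beforehand, and none of your controls measures it.

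Ethanol pushes the other way at the top of the range, where it reaches about 5.6% and can itself kill cells over 24 hours. Your ethanol-matched wells will reveal that. If they show substantial death near the midpoint of the curve, the raw value could instead be too low and cannot be assigned to the herbs.

I would extract without glutathione, evaporate the solvent, and redissolve the residue so that the final vehicle is constant and about 0.5% or less. Measure phenolics in that stock. To learn how much protection glutathione gives, run a parallel series with it added back. Report the results as extract concentrations expressed in phenolic equivalents, since other constituents may do the killing.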